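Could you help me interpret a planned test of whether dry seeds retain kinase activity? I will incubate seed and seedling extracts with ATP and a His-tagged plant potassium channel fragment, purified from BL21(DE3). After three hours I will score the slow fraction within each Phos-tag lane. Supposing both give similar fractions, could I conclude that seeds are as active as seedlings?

Most people would worry about uneven loading, but a fraction calculated within each lane largely cancels that. My concern is that you are treating the product of a standard laboratory strain as blank. Such strains have quirks of their own, which get credited to the experiment. Fly geneticists meet this when an inbred parent stock hatches poorly: mutant and control give similar hatch rates through different failures, and a real effect is hidden.

Your two lanes could likewise agree because both contain substrate that was shifted beforehand. You might then report active kinases in a seed extract that did nothing.

A channel fragment can leave E. coli already phosphorylated, even without a kinase domain, probably through the host's enzymes. Nobody knows how often, so run your batch with and without alkaline phosphatase on Phos-tag and ordinary gels. A slow band that is phosphatase-sensitive and appears only with Phos-tag indicates existing phosphate. If you find one, treat the batch with untagged phosphatase, repurify on Ni-NTA and recheck. Include a no-extract control, and stop a complete reaction at time zero for each extract. Credit the seeds only with the rise above that starting fraction.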